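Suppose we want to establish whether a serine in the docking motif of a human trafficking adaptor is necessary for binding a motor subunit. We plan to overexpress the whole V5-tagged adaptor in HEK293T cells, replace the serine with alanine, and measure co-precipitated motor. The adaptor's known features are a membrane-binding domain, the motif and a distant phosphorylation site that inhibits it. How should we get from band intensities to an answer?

Test the substitution with the inhibitory site both intact and changed to alanine, and measure that site's phosphorylation. The design follows from what makes a band.

Motor signal depends on how much adaptor is captured, so define B as precipitated motor divided by precipitated adaptor.

B can depend on both the binding surface and inhibitory phosphorylation, and one mutation can alter either. Overexpressed in HEK293T cells, GEF-H1 S399A loses IKKε at least partly through raised S886 phosphorylation, and adding S886A recovers binding. For our adaptor, that is a risk which B(motif mutant)/B(wild type) cannot resolve.

Making the site unphosphorylatable closes that route, but may itself strengthen binding. The informative ratio is therefore R = B(double)/B(inhibitory-site mutant). Hence we need all four constructs in one experiment, blotted for adaptor, motor and the phosphorylated site.

Raised phosphorylation with R near one points to regulation. Recovery without raised phosphorylation suggests compensation. No recovery leaves contact, folding and other regulation unresolved, while intermediate R allows a contribution from the serine. Whenever the double binds above background, conclude that the serine is not essential.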